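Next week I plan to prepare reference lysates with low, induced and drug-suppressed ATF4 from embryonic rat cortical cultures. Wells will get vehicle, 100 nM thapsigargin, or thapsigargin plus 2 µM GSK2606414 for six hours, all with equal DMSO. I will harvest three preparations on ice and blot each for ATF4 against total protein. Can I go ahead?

You are relying on an upstream inhibitor to turn off one particular output in primary cells. That can disappoint when a compound reverses only some of a pathway's effects in that cell type. In cortical neurons the example is ISRIB, which at 500 nM can bring back some translation while leaving ATF4 nearly at its stressed level. A lysate made that way might not be suppressed at all. The cause is unknown and experience differs between labs, so ISRIB users should measure both outputs.

That difficulty requires ISRIB, though, and your plan contains none. GSK2606414 inhibits the kinase PERK itself, and at 2 µM it strongly reduces ATF4 in these cultures under this stress. Run the three conditions as written, and expect a weak band, a strong band and a much reduced one.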